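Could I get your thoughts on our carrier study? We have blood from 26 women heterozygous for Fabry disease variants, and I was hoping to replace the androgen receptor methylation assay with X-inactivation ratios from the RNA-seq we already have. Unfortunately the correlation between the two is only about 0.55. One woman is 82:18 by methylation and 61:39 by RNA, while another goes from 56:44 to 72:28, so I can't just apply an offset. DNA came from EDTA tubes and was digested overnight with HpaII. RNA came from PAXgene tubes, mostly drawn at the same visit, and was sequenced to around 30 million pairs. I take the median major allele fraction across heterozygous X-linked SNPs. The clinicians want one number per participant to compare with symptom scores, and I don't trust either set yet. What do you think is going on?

I suspect the RNA calculation most, because a median across SNPs can err in both directions.

- Low coverage inflates skew. A balanced SNP with ten reads averages a major fraction of 0.62, and globin can consume much of an undepleted PAXgene library. This, or false heterozygotes, could explain your 72:28.
- Escape and pseudoautosomal genes dilute skew, while calling genotypes from RNA loses the most skewed sites. Either could explain your 61:39.
- The methylation assay suffers from incomplete digestion and stutter. Repeat discordant samples in duplicate with undigested and male controls (the male peak should vanish on digestion), and distrust alleles one repeat apart.

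First run your calculation on depth-matched autosomal SNPs to see what noise alone produces. Then exclude escape and pseudoautosomal genes, keep known SNPs with at least 20 reads, ideally confirmed in DNA, and correct mapping bias with WASP. Fit a folded beta-binomial using one SNP per gene. Repeat this on each woman's chromosomes 7 and 8, which are similar in size to the X. If either reaches about 0.60 when most samples sit near 0.5, set her RNA result aside, since whatever unbalanced it (possibly contamination) could also mimic skew on the X.

I'd give the clinicians the X estimate with its interval, falling back on repeated methylation results, flagged as such, for women with imbalanced autosomes or fewer than about ten informative genes.

Neither number says which X is active, and 80:20 could be protective or harmful. Use reads over the GLA variant (unless it triggers nonsense-mediated decay) or a relative's androgen receptor allele to report percentage mutant X active. Adjust for age, and remember that blood may not reflect heart or kidney.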